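A protein chemist would naturally assume that poor digestion of concentrated plasma means too much protein is inhibiting the protease. In fact, small solutes in the plasma, possibly salts, suppress cleavage, and dialysis relieves it. Generally, a reaction responds to everything delivered with its substrate.

**Exercise**

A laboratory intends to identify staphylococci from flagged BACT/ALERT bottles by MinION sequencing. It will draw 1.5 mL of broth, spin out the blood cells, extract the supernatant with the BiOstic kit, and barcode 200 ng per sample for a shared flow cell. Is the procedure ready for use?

**Solution**

The input is specified by mass alone, although accompanying substances can stop a sensitive process. DNA corresponds to the plasma protein and the pores to the protease. A preliminary host-removal spin can make even this kit's extracts fail, probably through carryover, leaving real infections unidentified.

Unlike the chemist, the laboratory should remove a step. Culture has already made the DNA roughly 60–70% microbial, so the spin could improve useful output only about 1.6-fold. Start the kit on untreated broth, keeping its own pelleting, bead beating and inhibitor removal. When A260/230 falls below 2.2, clean with 1.8× AMPure XP beads and measure again. Exclude persistently impure extracts, since all barcodes share the pores, and delete human reads during analysis.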